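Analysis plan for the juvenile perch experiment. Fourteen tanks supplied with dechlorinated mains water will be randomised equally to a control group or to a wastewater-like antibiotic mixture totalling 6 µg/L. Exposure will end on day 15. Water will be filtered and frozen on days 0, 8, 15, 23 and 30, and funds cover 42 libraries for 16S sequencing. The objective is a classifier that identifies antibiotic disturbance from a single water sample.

A shift in tank water can take two weeks to emerge at low doses and fade within a week of washout, although skin communities may remain altered. Labelling all post-dose water as disturbed would risk control-like positives and false alarms. Labels will therefore follow measured divergence.

We will sequence day 15 first, then day 0, then day 23. Two tanks per group will be held out.

Within each date, training samples will be compared with concurrent controls by PERMANOVA on Bray–Curtis dissimilarities at equal depth, with tanks permuted. R² will be reported beside its chance expectation of 1/9. Treated-to-control distances will be compared with control-to-control and baseline distances.

Baselines and controls will be undisturbed. Treated day 15 samples will be disturbed if divergence is confirmed. Treated day 23 samples will have "no detectable disturbance" unless excess divergence remains. Ambiguous sets will be excluded from training, and exposure will be recorded separately.

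Held-out scores will be examined for a rise and fall, since evidence on timing is limited. Control-like water will not be interpreted as perch recovery.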